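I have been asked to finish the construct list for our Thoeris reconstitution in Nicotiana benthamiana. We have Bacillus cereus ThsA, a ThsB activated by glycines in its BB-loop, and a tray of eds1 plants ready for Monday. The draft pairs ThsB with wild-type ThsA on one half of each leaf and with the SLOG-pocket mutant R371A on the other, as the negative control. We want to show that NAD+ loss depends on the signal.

What does R371A do by itself? The draft assumes it idles, but the SLOG domain appears to restrain the NADase as well as sense the signal. In these leaves R371A can kill without ThsB, so both halves could die and tell me nothing. Other pocket substitutions can raise activity too.

I will first express it alone, beside wild type, catalytically dead N112A, empty vector and constitutively active SARM1. Then I will repeat with active ThsB and its catalytic-glutamate mutant. Each Agrobacterium strain starts at OD600 0.4, with empty vector bringing the total to 0.8. If ThsB depletes NAD+ or kills alone, I will dilute it until it does neither.

I need NAD+ at about 40 hours, ion leakage from day three, death scores at days five to six, and a blot confirming comparable protein.

The deciding comparison is mutant alone against wild type alone. Lower NAD+ in the mutant means autoactivity. I can call it signal-blind only if its basal activity is not raised and ThsB adds nothing. For signal dependence, my control will be wild-type ThsA with dead ThsB.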